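An enzymologist would naturally take a band of the predicted length as proof that reverse transcriptase had switched to the intended second template. My reading says that it also jumps to spare copies of the first, making similarly sized products and exaggerating the count.

Column users can be fooled too. Adding a neutral sugar and a charged unit can shift a short chain's anion-exchange retention equally in opposite directions, so product passes for starting material. Neither separation reveals how many species share a spot.

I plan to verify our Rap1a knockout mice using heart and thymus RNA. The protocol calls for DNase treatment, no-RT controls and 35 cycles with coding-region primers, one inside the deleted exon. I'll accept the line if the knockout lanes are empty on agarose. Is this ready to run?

Not yet, since I'm treating one spot as the property of one transcript, and any neighbour sharing it would be misnamed. My alternative templates are Rap1a's two retrocopies, spliced messages lodged elsewhere in the genome. Their products would make a changed animal look unchanged, and I'd reject a good line.

Because the copies are transcribed and keep both primer sites, real knockouts give full-sized bands that neither DNase nor no-RT controls address. I'll retrieve the intronless matches first and pick a parent-only restriction site. I'll compare cut and uncut products from each genotype, checking digestion with pure parental amplicon. The line passes if its parental fragments vanish and several clones of the remaining band match the copies.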